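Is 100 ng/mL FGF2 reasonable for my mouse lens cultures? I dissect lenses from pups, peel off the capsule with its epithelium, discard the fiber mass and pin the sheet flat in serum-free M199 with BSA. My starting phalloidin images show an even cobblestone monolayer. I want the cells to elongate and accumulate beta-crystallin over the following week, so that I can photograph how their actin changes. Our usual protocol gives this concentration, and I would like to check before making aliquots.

Yes, go ahead with 100 ng/mL. That is a standard concentration for inducing fiber differentiation in lens epithelial explants.

It becomes a poor choice when someone carries it over to intact young adult mouse lenses and hopes to keep the existing equatorial fibers normal for a day. Those lenses need only about 1 ng/mL. By 5–25 ng/mL, their basal protrusions are further suppressed and their tips crowd together, which distorts the controls.

You have discarded the fiber mass, however, and are asking an epithelial sheet to become fibers. There is no native fiber packing to preserve, and strong FGF stimulation is what your experiment requires. A maintenance dose would not produce the differentiation you want.

Add 1 µg of FGF2 per 10 mL of medium, keep BSA present as a carrier, and incubate at 37°C in 5% CO₂. Feed on your normal schedule and freeze the stock in single-use aliquots. Grow some explants without FGF2 alongside, then compare elongation, actin and beta-crystallin staining at matching times.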